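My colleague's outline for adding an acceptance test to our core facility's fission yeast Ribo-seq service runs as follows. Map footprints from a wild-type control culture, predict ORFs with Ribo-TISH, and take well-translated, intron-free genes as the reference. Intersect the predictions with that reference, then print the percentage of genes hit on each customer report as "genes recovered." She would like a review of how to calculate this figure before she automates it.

The intersection step needs a length requirement. As written, it treats a call covering a sliver of a gene as a full recovery. Switching to stop codons would leave the same gap, because all in-frame ORFs nested in a gene finish at its stop.

This matters greatly in E. coli, Listeria monocytogenes, Pseudomonas aeruginosa and Salmonella Typhimurium. There, Ribo-TISH on default settings, with the best call retained per start, often returns short internal fragments, and loose scoring raises sensitivity by about an order of magnitude. That behavior should not be assumed for yeast or for strongly periodic libraries, so she should test her own control as follows.

First, export stranded BED files for the reference and the predictions. Use coding regions only, since untranslated ends would distort the coverage fractions.

Second, make the main count with `bedtools intersect -u -s -f 0.7 -r -a reference.bed -b predicted.bed | wc -l`, and divide by the size of the reference. A gene passes when its shared stretch with one same-strand call makes up at least 70% of both. If the report is meant to vouch for reading frame, demand an identical stop as well.

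Third, rerun the same files with the fraction set to 0.01 and then 0.9. If the facility uses stop-only matching elsewhere, calculate that too. A score well above the 70% value shows that it rewards calls of the wrong length.

Fourth, if many genes disappear between 1% and 70%, look at a selection alongside their calls. Small predictions sitting inside genes indicate truncation, whereas adjacent or oversized predictions point to another kind of mismatch. If the counts agree closely, the simpler rule is adequate for this caller and workflow.

I recommend approving the plan with this change, and printing sensitivity at 70% reciprocal overlap on the report, with the threshold stated.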